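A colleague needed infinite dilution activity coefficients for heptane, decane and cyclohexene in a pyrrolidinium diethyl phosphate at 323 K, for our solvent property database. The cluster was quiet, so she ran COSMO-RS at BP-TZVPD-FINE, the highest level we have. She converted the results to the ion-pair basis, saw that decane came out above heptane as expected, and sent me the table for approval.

I would ask for a rerun at BP-SVP-AM1, using AM1 geometries and BP/SVP COSMO single points. For hydrocarbons in these liquids, that cheapest level tends to come closest, although it runs low and can miss twofold. BP-TZVP runs lower still, while FINE overshoots alkanes about tenfold, even with their order correct. FINE is best kept for alcohols, ketones and ethers. Results vary between labs, so she should compare all three levels with diethyl phosphate measurements, keeping for each solute family the smallest root mean square of ln(predicted/measured).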